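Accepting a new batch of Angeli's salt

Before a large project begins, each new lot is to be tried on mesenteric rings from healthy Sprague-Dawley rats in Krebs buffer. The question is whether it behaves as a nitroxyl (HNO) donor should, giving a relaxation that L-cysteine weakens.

1. Put EDTA in the Krebs, beginning at the customary 26 µM or so and adjusting as necessary. Without a chelator, cysteine does not inhibit Angeli's salt in these rings, so a good lot would look wrong.
2. Obtain full curves with and without 3 mM cysteine, given five minutes earlier, because a single dose can hide inhibition.
3. Take either a rightward shift or a reduced maximum as support for HNO release, since inhibition can appear either way.
4. Never reject a lot on a chelator-free negative alone, as that is inconclusive. Retest it with EDTA.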